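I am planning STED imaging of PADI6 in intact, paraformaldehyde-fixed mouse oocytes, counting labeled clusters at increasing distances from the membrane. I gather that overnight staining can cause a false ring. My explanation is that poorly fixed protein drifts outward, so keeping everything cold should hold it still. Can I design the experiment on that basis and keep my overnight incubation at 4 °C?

A cold overnight incubation is standard for dense labeling, but in these oocytes time matters more than temperature, so chilling is no safeguard. Outward drift is the likely explanation, yet interior protein might instead escape or become unreachable, so don't build on it. Stain straight after fixing and permeabilizing, with one hour in primary at room temperature and no overnight wait beforehand. Labs see different outcomes, so compare this with your cold overnight schedule in a single batch at identical STED settings. Plan to count clusters in the promptly labeled cells.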